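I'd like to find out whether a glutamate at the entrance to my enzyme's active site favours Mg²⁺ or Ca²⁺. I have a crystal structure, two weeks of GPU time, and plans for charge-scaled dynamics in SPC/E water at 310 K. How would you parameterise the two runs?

You're comparing different ions, and it's tempting to give them identical settings. But a default that fits one candidate can conceal what another can do. Think of an antibody that seems specific for a human protein merely because incubation on ice is inadequate for the slower-binding mouse version.

Your ice would be the usual scaling factor, 0.80. It serves magnesium but can underbind calcium, which probably keeps more charge on coordination. You could report a 3 kJ/mol magnesium preference created by the model.

So calibrate each against acetate first, trying 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Scale the partner too, keep the system neutral, and bias both distance and water coordination. When the standard binding free energies match experiment, move to the enzyme, and believe its preference only if it clearly surpasses acetate's.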